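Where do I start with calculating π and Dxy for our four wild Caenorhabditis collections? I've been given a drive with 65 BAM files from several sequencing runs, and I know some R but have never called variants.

Start by checking the BAMs, then make a VCF containing both variant and invariant sites and run pixy on it. Both π and Dxy need those invariant sites for their denominators. You'll want a Linux machine or cluster, with the tools installed through conda.

- Run samtools quickcheck, then samtools view -H to check sample names, duplicate marking and the reference. Get that exact reference FASTA, and remap if the files differ.
- Record each file's species, collection, run and depth (from mosdepth), merging files from the same isolate.
- Call samples together using bcftools mpileup with -q 30 -Q 20 -a AD,DP, piped to bcftools call -m. Leave off -v, and try 1 Mb first.
- Mask genotypes below about 8 reads, then drop sites with over twice the usual depth. Let pixy handle missing calls. Variable sites tend to fail most, so requiring calls in most isolates can lower π and Dxy.
- Shallow genomes can look too reference-like. To check yours, plot distance to the reference against depth within each collection. If it rises, keep isolates above where it levels off, using shallower ones only in depth-matched comparisons.
- Give pixy a file matching samples to collections and use 50 kb windows. In R, get overall values by dividing summed differences by summed comparisons.

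If depth is mostly under 10X, consider ANGSD instead. For selfers such as C. elegans, expect almost no heterozygosity, keep one representative of near-identical isolates, and report results with and without hyper-divergent regions.

Before interpreting anything, colour a PCA by sequencing run to check that batch isn't masquerading as biology.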